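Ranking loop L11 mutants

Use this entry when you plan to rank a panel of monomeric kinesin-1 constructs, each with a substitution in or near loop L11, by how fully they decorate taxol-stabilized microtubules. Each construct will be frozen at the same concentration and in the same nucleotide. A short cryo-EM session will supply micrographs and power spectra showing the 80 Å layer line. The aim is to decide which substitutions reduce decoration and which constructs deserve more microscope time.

Base the ranking on motor density in summed segments. Sorting by the layer line mixes up two properties, since either fewer heads or less regular heads will weaken it. N255K has a weaker line than wild type but a similar-looking coat, probably because its heads are disordered. This is a visual judgment of a single mutant, so use the steps below to learn whether yours behave likewise.

1. Include wild-type decorated and undecorated microtubules, imaged under conditions similar to those of the panel. They provide the reference points for your scale.
2. Remove disrupted microtubules, and note which constructs have them. Lattice damage could otherwise be scored as lost binding.
3. Align the segments and sum an equal number for every construct and control. Unequal numbers would give sums with different signal and noise.
4. Compare the density outside the microtubule wall, using one display scale. This is the deciding step, because it can show heads that the line underreports. Group constructs broadly as near wild type, intermediate or near bare, since mobility can also reduce summed density.
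5. Run co-sedimentation in the buffer and nucleotide used for the grids, including a tube without microtubules. A binder pellets with microtubules and remains soluble without them. The second tube prevents aggregation from being counted as binding.
6. Record pelleting separately from coverage. Evaporation concentrates the buffer during grid making, so binding in a tube does not guarantee decoration in ice.
7. Remake the grids for any construct that binds but has low density, because preparation may be at fault. An informal tip that may help is a roughly 5- to 10-fold dilution into water before freezing, with nucleotide maintained at 2 mM.

Call a construct a poor binder only when both density and pelleting are low. Keep those with near-wild-type density in the top group even if their lines are weak, and examine them for disorder, allowing for limited resolution.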